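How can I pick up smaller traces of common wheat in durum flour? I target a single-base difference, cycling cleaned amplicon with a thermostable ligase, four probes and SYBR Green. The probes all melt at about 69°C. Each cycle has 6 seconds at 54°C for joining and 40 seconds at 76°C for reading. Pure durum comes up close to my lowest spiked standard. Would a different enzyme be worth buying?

Trim that 76°C step to the briefest read your machine can take reliably, which may be 15–30 seconds. Although it is hotter than your probes' melting temperatures, the ligase is still working and probably seals probes that pair fleetingly with durum DNA or each other. Those products become templates, pulling pure durum forward. An unnecessary ten seconds can cost about threefold in sensitivity.

Next, shorten one of the adjacent probes on each strand to melt at 65–67°C. Leave its partner at 69–70°C, and keep the joined product's melting temperature at least 10°C higher.

The size of the gain is not established across targets, so measure yours. At each setting, run your spikes and about 25 pure durum samples. Fit Ct = a + b × log10(frequency), then use the durum mean m and standard deviation s in 10^((m − 3s − a)/b) to get the detection limit. Replace 3 with 10 for quantification, and keep whichever setting gives the lowest values.

Hold off on the purchase. Switching to Pfu ligase or gap filling is unlikely to help as much as fixing the timing.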